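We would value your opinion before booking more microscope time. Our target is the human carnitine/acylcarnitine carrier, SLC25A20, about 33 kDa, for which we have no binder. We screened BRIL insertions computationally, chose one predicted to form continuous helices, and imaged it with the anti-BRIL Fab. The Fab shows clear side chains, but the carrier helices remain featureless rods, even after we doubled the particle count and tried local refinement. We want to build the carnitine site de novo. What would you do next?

The telling detail is the sharp Fab next to featureless helices. Your images are good and the particles align, but the carrier probably moves relative to BRIL. Predicted helical continuity does not guarantee stiffness, and more particles are unlikely to help. I would change the attachment by transplanting a nanobody epitope from a related carrier.

1. Use uncoupling protein 1 as the donor. Its published nanobody binds chiefly the single loop connecting transmembrane helices 4 and 5.

2. Examine that loop in SLC25A20. Proceed only if its length is close to the donor's, it differs among orthologs and mutations there spare transport. Otherwise, try other BRIL positions.

3. Align the donor complex with your model and replace the whole segment carrying the epitope, some 20 residues. Splice where the backbones overlap, maintain helical register and insert no linkers. This tight connection is what you are relying on for better resolution.

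4. Recreate the donor's environment by mutating adjacent residues that hold the loop in place or contact the nanobody. Pay particular attention to the four positions beyond either splice.

5. Make the nanobody recognizable by NabFab, a universal anti-nanobody Fab. Copy the Fab-contacting framework residues from TC-Nb4 while retaining every antigen contact. Expect a handful of substitutions and perhaps a short amino-terminal trim.

6. Purify the chimera, starting with undecyl maltoside. Add the adapted nanobody, NabFab and the anti-Fab nanobody that braces the elbow, and confirm that all four run together on gel filtration.

The advantage over BRIL has been seen with only one target, so validate before a long session. Measure expression and carnitine exchange alongside wild type, and look for side chains in the carrier itself in a pilot map. Keep your BRIL map, which is good enough to reveal a gross change in conformation. Do not report the transplanted loop as native structure.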